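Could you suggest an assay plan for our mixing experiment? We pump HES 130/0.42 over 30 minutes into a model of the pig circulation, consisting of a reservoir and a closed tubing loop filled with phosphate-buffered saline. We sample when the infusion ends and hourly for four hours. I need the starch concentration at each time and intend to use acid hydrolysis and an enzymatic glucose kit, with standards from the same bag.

Your kit and standards are suitable. Calibration against the bag becomes a problem in a living animal, where cleavage and elimination leave starch with a greater share of hydroxyethylated glucose units. The enzyme misses those units, so it already reads low by the end of a half-hour infusion.

Your loop contains only buffered saline. It has no amylase to cut the polymer and no route for removing lightly substituted fragments. The starch in every sample therefore matches your calibrator, and the undetected share cancels out.

1. Dilute the infusate in loop buffer to make standards spanning the expected concentrations.
2. Hydrolyze and neutralize the samples, the standards, and a pre-infusion blank together.
3. Run the kit, subtract the blank, and fit signal against standard HES concentration.
4. Read each sample from that line and multiply by any additional dilution.

Report those values directly, with no second assay or substitution correction. As a routine recovery check, compare the plateau concentration with the infused mass divided by the final fluid volume.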